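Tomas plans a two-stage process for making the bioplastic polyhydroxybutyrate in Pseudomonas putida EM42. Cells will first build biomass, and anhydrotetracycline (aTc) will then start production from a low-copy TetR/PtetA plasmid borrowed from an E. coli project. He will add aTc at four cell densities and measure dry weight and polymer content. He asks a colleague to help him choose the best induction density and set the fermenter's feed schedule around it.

Both choices depend on production waiting for aTc. If the pathway is expressed from inoculation, his four treatments are nearly the same treatment. He could pick a best density out of noise and design a feed for a growth-only stage that does not exist.

The plasmid's history in E. coli does not settle this, and neither does its copy number. A TetR/PtetA cassette is known that is controlled by aTc in E. coli but is practically always on in an EM42-derived strain, even on low-copy RK2. The picture is mixed across laboratories, with other Tet designs ranging from leaky to tightly inducible in P. putida. Some share the same name, so the plasmid label cannot tell him which he has.

Before comparing densities, he should do the following:

1. Replace the polymer genes with GFP, leaving the cassette and backbone as they are.
2. Take three independent transformants of the production strain and three of E. coli, with empty-vector controls for each host.
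3. Grow each for 2 h with and without 0.5 µM aTc.
4. Read fluorescence per OD, subtract the appropriate empty-vector value, and divide the induced result by the uninduced one.
5. Confirm that E. coli induces, which shows that the plasmid and inducer are sound.
6. Look hardest at untreated P. putida. A signal near background, paired with bright treated cells, means he has a switch. Bright untreated cells mean the off state is unreliable, and a ratio around 1 means expression is continuous.

Continuous expression might suit a single-stage process, but Tomas wants two stages. If the plasmid fails, a replaced or retuned regulator is the first thing to try, although only a repeat test will show whether it helps. He should run the reporter test now and book the fermenter once he has a construct that passes.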